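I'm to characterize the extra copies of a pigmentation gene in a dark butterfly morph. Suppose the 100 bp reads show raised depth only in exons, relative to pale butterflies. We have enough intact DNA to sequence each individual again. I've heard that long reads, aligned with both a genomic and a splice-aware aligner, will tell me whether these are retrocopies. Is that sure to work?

No, it isn't guaranteed: the support is one long-read dataset from a fish, and it may not carry over to butterflies. Still, complete duplicates can look intronless in short-read coverage, which gives me good reason to look before naming these copies.

I'll use the very same dark and pale individuals. A different dark butterfly might have a different set of copies, and the pale ones will show me any duplicates that both morphs share.

First I'll run NGM-LR, divide depth by each butterfly's genome-wide mean, and compare the introns. Finding no joined exons at this stage won't exclude a retrocopy, as standard settings can miss one. My first move for recovering it is a separate GMAP run. I expect most ordinary genomic reads to go unmapped there, so the NGM-LR output stays.

If the dark morph's excess runs through introns and exons, I'll describe intron-containing copies. If it stays within exons that join directly, I'll describe retrocopies. Extra intron depth plus joins will mean both kinds. For anything less clear, I'll write only that the exons are amplified.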